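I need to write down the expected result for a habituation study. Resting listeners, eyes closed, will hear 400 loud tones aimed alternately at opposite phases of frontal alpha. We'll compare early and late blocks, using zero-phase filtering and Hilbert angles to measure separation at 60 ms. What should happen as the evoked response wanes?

The thing we expect to change comes just after the moment we measure, and our filter spans both. In that arrangement, a change in the later event can masquerade as a change in the earlier state.

Large early responses should drag both conditions toward one angle, and smaller late ones should drag less, provided alpha holds steady. I therefore expect separation to widen, which we could mistake for improving targeting or weakening resets.

With strong responses, zero-phase separation can be only about 40° at 60 ms, versus 170° causally, probably because evoked activity is smeared backward. Perfect onset phases won't prevent that, and it wouldn't show that early tones were mistimed. I'll specify the endpoint-corrected Hilbert transform, on raw windows ending at 60 ms, with a band of 0.75 to 1.25 times each listener's alpha frequency. I'll assess targeting at onset and predict nearly opposite causal phases throughout.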